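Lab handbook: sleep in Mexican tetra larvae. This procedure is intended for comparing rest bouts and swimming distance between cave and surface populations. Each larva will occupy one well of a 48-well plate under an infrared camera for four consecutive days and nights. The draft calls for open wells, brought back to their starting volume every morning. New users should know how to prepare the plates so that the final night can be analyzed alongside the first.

Morning refills restore the volume without holding the medium steady, as salts concentrate between visits and are diluted at each one. Zebrafish larvae show stronger, longer-lasting behavior in sealed plates, probably because they escape these swings. Film serves for zebrafish between days 4 and 7 after fertilization. Tetras may use oxygen at a different rate, so test it as follows before adopting it.

1. Take one clutch from each population and divide each between sealed and open plates. Siblings give the fairest comparison, and one population might tolerate sealing better than the other.

2. Load one larva per well in your usual medium, at the age and volume planned for the experiment. Add extra larvae to the plates to be sealed, because some of those wells will be unusable.

3. Press optical adhesive film over those plates and leave it in place, with no refills. Note the product, since another film could admit a different amount of oxygen.

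4. Refill the open plates every morning as drafted. They provide the standard that sealing has to meet.

5. Record all groups at the same time for all four days and nights, and inspect the larvae daily. A good first night says little about their condition on the fourth.

6. Identify wells with trapped air bubbles, remove them from the analysis and tally them. Bubbles can confuse the tracker, and the tally shows what sealing costs in sample size.

7. Within each population, compare survival, activity on the last day and day/night contrast between sealed and open siblings. Fading movement matters here because it can be scored as extra sleep.

8. Adopt the film if sealed larvae of both populations equal or outperform their open siblings and the well losses are tolerable. If either population does worse, repeat the test with a different film or run both in open wells with daily refills.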